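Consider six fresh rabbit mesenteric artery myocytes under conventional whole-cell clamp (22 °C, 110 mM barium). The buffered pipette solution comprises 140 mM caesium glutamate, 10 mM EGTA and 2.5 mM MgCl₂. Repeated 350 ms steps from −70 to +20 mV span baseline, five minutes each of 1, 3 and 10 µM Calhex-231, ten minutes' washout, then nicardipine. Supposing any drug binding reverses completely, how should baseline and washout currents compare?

Let's draw the timeline first. We have baseline, fifteen minutes of drug and ten minutes of washout, so our two measurements are at least 25 minutes apart. Expecting them to match assumes that the channels stay equally available throughout. That is reasonable in an intact cell, or for a channel that needs little support from the cytoplasm.

Here we are recording mainly native L-type calcium channels, whose availability depends on ATP, phosphorylation and other cytoplasmic support. Conventional whole-cell access exchanges the small solutes of a small myocyte within minutes. When we look at what replaces them, we find caesium glutamate, EGTA, magnesium and buffer, but no ATP. We should therefore expect progressive rundown whether or not Calhex-231 is present.

We do have some protection. Barium and EGTA limit calcium-dependent inactivation and proteolysis, room temperature slows deterioration, and well-spaced steps from −70 mV allow recovery between pulses. Those features may keep a baseline looking steady for a couple of minutes, but they cannot replace ATP for nearly half an hour. As a rough illustration, losing just 2 to 3% a minute leaves about 45 to 60% after 25 minutes. Because our concentrations rise with time, that loss would also exaggerate the apparent concentration dependence. Nicardipine identifies the surviving current as L-type, but cannot tell us why the rest disappeared.

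So we should expect washout currents to be substantially smaller than baseline, even with completely reversible binding. We may see a partial rebound from the 10 µM level, but only towards a falling baseline, and the shortfall would not show irreversible block. To measure recovery, we should add a few millimolar MgATP with some GTP, or use perforated patch, and compare against vehicle-treated cells given identical pulses for the same duration. Brief single-concentration applications, each bracketed by control and washout, would also help.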